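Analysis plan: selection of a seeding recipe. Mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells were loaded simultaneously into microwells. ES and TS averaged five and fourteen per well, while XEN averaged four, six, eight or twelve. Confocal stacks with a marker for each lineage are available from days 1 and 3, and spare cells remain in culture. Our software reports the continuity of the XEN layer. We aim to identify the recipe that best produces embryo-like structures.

Ranking recipes by XEN continuity would reward a shell around ES alone, with TS stranded outside. That outcome is expected to become more common at high doses even though adhesion is unchanged. XEN outcompetes TS for the ES surface, so TS attachment depends on there being too few XEN cells to cover it. About five should leave an opening, whereas about ten may close it.

1. We will first establish the adhesion ranking in our lines from contact angles in one-hour doublets, reading larger angles as stronger binding. The anticipated order is XEN–ES, ES–TS, XEN–TS. If the required ES–TS contact is weaker than XEN–ES, XEN will be treated as an input to limit.

2. Doses will be compared at fixed ES and TS inputs, within each plate. Random loading will produce a mixture of outcomes in every group.

3. On day 1, partial XEN coverage confined to ES will be classed as normal. Fully enclosed ES will be flagged as probable XEN excess. Sorting is largely over by then, so later correction will not be assumed.

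4. On day 3, every aggregate will be scored for direct ES–TS contact and for XEN coverage of both compartments, ES alone, or neither completely. The primary outcome is the fraction with one ES compartment touching one TS compartment inside a shared XEN monolayer.

5. Split compartments will be tallied separately, since they are associated with variable cadherin expression. A wild-type success rate near one in seven will be considered ordinary.

6. We will select the dose with the highest primary outcome, confirming that it preserves contact and achieves coverage.

No precise threshold is established, and findings vary between laboratories, so we will check the dose effect on fresh plates. The titration must be repeated for different ES numbers, cell sizes or adhesion rankings, and for staggered addition or induced endoderm.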